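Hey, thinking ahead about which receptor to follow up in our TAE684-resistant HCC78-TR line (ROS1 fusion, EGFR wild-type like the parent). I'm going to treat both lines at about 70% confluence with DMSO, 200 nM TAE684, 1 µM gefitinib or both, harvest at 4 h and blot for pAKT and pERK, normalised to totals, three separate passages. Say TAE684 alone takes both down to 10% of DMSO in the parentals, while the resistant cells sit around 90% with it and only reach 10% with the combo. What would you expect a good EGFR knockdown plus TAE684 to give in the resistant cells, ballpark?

The EGFR is wild-type, so the question is whether 1 µM gefitinib is really acting through it. That dose inhibits wild-type EGFR well in cells and is reasonably selective, and a 4 h harvest leaves little time for cell loss to explain the drop. Wild-type receptor can readily sustain AKT and ERK when ligand is available, so EGFR bypass is the natural reading, and knockdown should mimic the drug.

With a good knockdown plus TAE684, I'd expect pAKT and pERK at roughly 10 to 25% of the control-siRNA DMSO level. That is close to the combo, perhaps a little higher because some receptor remains. EGFR is the one I'd follow up.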